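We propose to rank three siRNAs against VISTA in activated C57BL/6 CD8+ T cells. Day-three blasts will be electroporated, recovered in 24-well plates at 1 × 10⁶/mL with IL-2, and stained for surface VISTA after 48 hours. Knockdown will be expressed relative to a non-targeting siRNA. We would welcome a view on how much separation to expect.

Your measure is a ratio to a control that goes through the same recovery as everything else. If shared handling removes the signal by itself, a specific treatment has nothing left to reduce, however well the groups are matched.

I expect little separation, because the non-targeting cells will probably be near background too. You could discard three working siRNAs. Although activation is often blamed for such low staining, mouse CD8+ blasts keep surface VISTA for at least 72 hours when dense. Below about 3 × 10⁶/mL they lose it within 24 hours, by an unknown mechanism.

Please count survivors after electroporation and recover every group at the same density, at least 3 × 10⁶ live cells/mL. Start with 6 × 10⁵ cells in 200 µL in 96-well plates, and confirm that the non-targeting control stains clearly above isotype before calculating any knockdown.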